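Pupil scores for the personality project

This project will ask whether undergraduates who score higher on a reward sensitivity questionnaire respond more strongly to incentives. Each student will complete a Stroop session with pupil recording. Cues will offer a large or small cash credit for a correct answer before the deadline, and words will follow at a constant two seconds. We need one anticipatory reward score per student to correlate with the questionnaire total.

Score each student by the difference in dilation slope between large and small rewards. Larger rewards steepen dilation around the word in this task, but pre-target size against a pre-cue baseline shows no reward effect. A null correlation based only on that size would therefore say little about the trait.

1. Equalise cue brightness and balance inks across rewards. Otherwise, differences in students' light responses could enter the score.

2. Keep payment conditional on speed and accuracy. The slope effect is moderate to large under that rule, and shrinks or vanishes when payment is random.

3. Clean blinks, align to word onset, and average by student and reward. The support for this method comes from averaged traces and does not yet extend to individual trials.

4. Regress each average on time from −700 to +300 ms, and subtract the small-reward slope from the large-reward slope. This is the step that captures the effect the conventional score loses.

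5. Recalculate the group effect using only −700 to 0 ms. If it is still present, it begins before the word, so retain the full window. If it is not, verify target matching before treating the score as preparatory. For targets of unequal brightness, an endpoint near +200 ms is a sensible first attempt at limiting the light reflex, though not a validated fix.

6. Cross-check with size in the first 50 ms after onset, minus the mean of the previous 500 ms. This detects reward as well, so describe the slope as a pupil measure without claiming that rate gives privileged access to noradrenergic activity.

7. Calculate scores separately from odd and even trials and check their agreement across students. A clear group effect does not guarantee a stable ranking of individuals.

8. Enter the full-window slope difference into the planned questionnaire correlation, and report its reliability alongside.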